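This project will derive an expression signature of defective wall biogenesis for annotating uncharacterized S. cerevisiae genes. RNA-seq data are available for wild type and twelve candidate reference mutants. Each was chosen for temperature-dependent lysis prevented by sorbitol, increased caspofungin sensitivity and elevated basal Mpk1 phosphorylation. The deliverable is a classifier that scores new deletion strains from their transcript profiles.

Reference labels will be verified before training. Excess turgor on a fortified wall can satisfy every selection criterion, so an unchecked classifier could assign glycerol regulators to wall biogenesis. Cross-validation against the same labels would not expose this.

Each candidate will undergo three assays:

1. Washed log-phase cells in water (A600 about 0.7) will receive 150 µg/ml Zymolyase 20T. Absorbance relative to time zero will be compared with wild-type and no-enzyme curves.
2. Intracellular glycerol will be measured during unstressed growth and normalized to density, with fps1Δ as the positive control.
3. The selection phenotypes will be remeasured in a gpd1Δ gpd2Δ derivative, because a partial block of synthesis may not suppress them.

Only rapidly digested, unsuppressed strains with normal glycerol will define the wall class. Slowly digested, suppressed strains with excess glycerol will form a separate comparison group. All others will be withheld, since digestibility can reflect remodeling.

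How often turgor explains these phenotypes is unknown, so no class proportions will be assumed. If the signature also scores the glycerol group highly, we will report it as a marker of wall stress and make no biogenesis annotations from it.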